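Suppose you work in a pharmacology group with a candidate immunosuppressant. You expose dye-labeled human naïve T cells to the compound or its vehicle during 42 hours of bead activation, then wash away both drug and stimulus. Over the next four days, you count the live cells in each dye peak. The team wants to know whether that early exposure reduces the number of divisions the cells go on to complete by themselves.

Your first instinct will be to block IL-2, since treated cells may make less of it. That is sensible, but think about day four. Cells deprived of IL-2 die, and you end up judging your drug from a handful of survivors.

What you should do is block and supply it in the same well. Use 5 µg/mL of the anti-IL-2 clone MQ1-17H12, 1 µg/mL basiliximab against CD25, and 31.6 U/mL IL-2. Yes, that is more than the antibodies can neutralize. Yet survival improves while division stays essentially the same. Perhaps the receptor's beta and gamma chains pass enough signal for survival alone, although that is unproven.

Now correct for expansion by dividing each generation's count by two to the power of its generation number. Weight the generations by those values, take the mean, and compare its peak between treatments.

This recipe has a single laboratory behind it, and your drug may weaken activation. So run antibodies-only controls in both arms, and confirm that the supplement preserves cells without shifting division or Myc decline. Should division increase, cut the dose.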